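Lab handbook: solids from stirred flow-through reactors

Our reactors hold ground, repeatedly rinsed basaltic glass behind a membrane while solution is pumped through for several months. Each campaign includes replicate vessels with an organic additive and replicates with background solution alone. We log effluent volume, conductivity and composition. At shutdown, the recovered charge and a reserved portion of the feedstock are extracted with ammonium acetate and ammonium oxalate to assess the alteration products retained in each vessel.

The reserved feedstock has been ground but never leached. It can therefore yield more to both reagents than the recovered charge, however carefully it was rinsed. Subtracting it gives alteration products minus the extractability lost during the run, which can be less than zero. Fines and damaged surfaces are the probable source, although direct evidence is lacking.

1. Use one extraction protocol for all solids, because yields depend on the conditions. Calculate moles as (extract molarity − reagent blank molarity) × extract volume in litres × dry mass of the charge / dry mass of the subsample.

2. Record feedstock and shutdown values together as acetate-extractable and oxalate-extractable pools. Both can include primary glass, so neither should be labelled as products. Enter their difference as net change in extractability. A negative entry does not rule out precipitation.

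3. Base conclusions about the additive on additive vessels minus background-solution vessels run for the same time at the same flow. This is the essential comparison, because both sets have undergone leaching. Quote it as a relative effect, with replicate uncertainty.

4. Sum effluent concentration times volume over the run, subtract inputs, and add uptake by any biomass. File this separately as minimum release, since including a negative extraction difference would hide measured dissolution.

5. Plot conductivity against time. An opening pulse is consistent with reactive material being stripped away. A spare vessel stopped after the pulse may offer a better baseline, but that approach has not been validated and omits whatever precipitated earlier.

6. Image the grains and compare extract element ratios with the parent glass before identifying secondary phases. Solutions can be supersaturated without leaving visible deposits. If support is absent, mark formation as unresolved and list shutdown pools as upper bounds on the secondary material recoverable by these reagents.

Do not carry a correction factor between feedstocks, because none has been shown to transfer.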